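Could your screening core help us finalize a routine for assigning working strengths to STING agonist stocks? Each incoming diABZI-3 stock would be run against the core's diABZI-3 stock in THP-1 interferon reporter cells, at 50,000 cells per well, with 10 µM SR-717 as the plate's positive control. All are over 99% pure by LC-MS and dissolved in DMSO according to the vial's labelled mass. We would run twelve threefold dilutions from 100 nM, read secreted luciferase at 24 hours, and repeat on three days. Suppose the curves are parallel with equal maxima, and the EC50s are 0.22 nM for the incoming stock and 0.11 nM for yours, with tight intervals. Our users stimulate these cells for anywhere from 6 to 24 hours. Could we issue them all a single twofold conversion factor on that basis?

The proposed factor comes from one time point, so I need to know whether it describes the stocks or only the 24-hour assay. Twelve threefold dilutions from 100 nM reach about 0.0006 nM, which brackets both EC50s well. Parallel curves with equal maxima, reproduced over three days, are what I would expect if one stock were simply a more dilute version of the other. SR-717 is a different agonist, but it only shows that the plate responded and never enters the ratio.

Can two stocks that are over 99% pure really differ twofold in concentration? They can, because LC-MS purity does not establish how much compound was in the vial or how much dissolved. A hydrochloride salt mistaken for free base would explain only a small part, but fill error, incomplete dissolution or handling losses could supply the rest. A working strength is meant to correct for just such shortfalls.

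Timing is the more serious question. Secreted luciferase accumulates, and uptake and signalling take time, so the absolute EC50 may well differ at 6 hours. If I were comparing different agonists, their ratio could drift too, because they might enter cells or bind STING at different rates. Here both stocks contain the same molecule in the same solvent, acting on the same cells. Once their concentrations are matched, any effect of time should apply equally and cancel.

Could they be chemically different after all? An unresolved isomer or a potent trace contaminant is conceivable, but nothing in the purity or curve shapes points to one, and different salts give the same species in buffered medium. DMSO should also be negligible at these dilutions from a typical millimolar stock. None of this gives me grounds for calibrating each duration separately.

I would therefore issue the single twofold factor for this incoming stock across 6 to 24 hours, and I am confident in doing so. Label it as having 0.5 times the strength of the core stock, so that users take twice the nominal concentration, and let each later stock receive its own factor by the same routine.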